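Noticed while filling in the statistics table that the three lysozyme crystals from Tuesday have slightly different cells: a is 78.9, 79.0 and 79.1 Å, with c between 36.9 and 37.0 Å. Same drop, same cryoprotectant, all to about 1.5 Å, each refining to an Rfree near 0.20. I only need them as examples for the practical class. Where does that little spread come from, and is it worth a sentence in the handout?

That spread is normal, and nothing is wrong with your crystals. It amounts to about 0.25% in a and 0.3% in c, which is ordinary for cryocooled tetragonal lysozyme, even from a single drop. With 1.5 Å data and Rfree near 0.20, all three are good teaching examples.

It comes mainly from three things:

- Cooling shrinks the lattice, and the exact amount depends on crystal size, the liquid in the loop and the speed of the plunge. This is probably the largest contribution, together with handling.
- A few seconds more in the cryoprotectant, or in the air on the way to the nitrogen, changes the water content slightly. The crystals are roughly 40% solvent, so the packing responds.
- The measurement has its own uncertainty, because the refined cell is correlated with detector distance. An error of 0.2 mm at 150 mm changes a by about 0.1 Å, and the uncertainties printed by processing programs tend to be optimistic.

It is worth a sentence, since students comparing results may otherwise assume that someone has made a mistake. You could write: "Unit cell dimensions typically vary by a few tenths of a percent between crystals, even from the same drop, because of small differences in handling and cooling and the limits of measurement."

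In the table, list each crystal's own cell to one decimal place, and have the students use the cell belonging to their data set. If they will be comparing refinements or sharing a starting model, give all three sets the same free reflections so that Rfree remains a fair check.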